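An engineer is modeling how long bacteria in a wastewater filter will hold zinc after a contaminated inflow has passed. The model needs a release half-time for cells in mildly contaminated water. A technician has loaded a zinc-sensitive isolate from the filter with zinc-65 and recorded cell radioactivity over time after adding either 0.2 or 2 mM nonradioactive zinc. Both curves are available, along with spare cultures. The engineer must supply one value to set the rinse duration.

Question 1. Most people would fit the 2 mM curve first, assuming it blocks reuptake best. Why might that mislead?

Answer. That chase also loads the cells. Near their inhibitory concentration, surplus zinc can dilute internal tracer or inhibit the cells. Label may leave more slowly than at 0.2 mM, lengthening the half-time and the predicted rinse.

Question 2. How should the dose be chosen?

Answer. Measure the isolate's growth IC50 and test several chases starting near a tenth of it, all well above the tracer. Even 0.2 mM may be too high. Measure total cellular zinc by ICP-MS before and after each, and reject doses where label loss slows while total zinc soars. Evidence for the slowdown is narrow, so check it in this isolate.

Question 3. What goes into the model?

Answer. At a dose without overload, fit C(t) = C0 × exp(−kt), check against unchased cells, and calculate ln(2)/k. This is a net half-time for the label, because some reuptake may continue. Use the ICP-MS totals to confirm that zinc actually leaves under rinse conditions before setting a duration.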